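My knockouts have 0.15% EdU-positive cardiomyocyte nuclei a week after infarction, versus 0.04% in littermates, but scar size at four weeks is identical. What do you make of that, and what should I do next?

My best guess is that the extra DNA synthesis yields too few new myocytes to change the scar. The absolute rate is still tiny, and adult myocytes that take up EdU mostly become polyploid or binucleate. Scar size also largely reflects the initial injury. Your knockouts might also just start earlier, since myocyte DNA synthesis can peak around days 12 to 15 after permanent ligation.

First confirm the difference with blinded counts using PCM1, since a few misassigned interstitial nuclei could explain it. Timing may vary with strain and injury, so pilot four-day EdU windows across three weeks in both genotypes. Then label a new cohort at the peak, dissociate the hearts two weeks later, and measure nucleation and ploidy. More mononucleated diploid EdU-positive myocytes would support division, which MADM lineage tracing could confirm. Higher ploidy or more nuclei would indicate cycling without division.

If they do divide, follow echo, scar and total myocyte number to eight or twelve weeks, with an early echo to account for starting injury.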